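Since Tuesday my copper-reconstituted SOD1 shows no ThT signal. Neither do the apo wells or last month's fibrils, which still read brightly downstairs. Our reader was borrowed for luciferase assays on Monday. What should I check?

Check whether the reader is still set up for luminescence. Your old fibrils read brightly downstairs, so the fault almost certainly lies with the instrument. Go through these in order:

- Confirm that the protocol uses fluorescence intensity, since luminescence mode leaves the excitation lamp off. Someone may have overwritten your saved method.
- Look at the actual filters, cube or dichroic, which may have been swapped without the software knowing. You need excitation near 440 nm and emission near 480 to 490 nm.
- Restore top or bottom reading, gain and focal height from a data file saved before Monday. If you read from below, remove any opaque backing or insert.

Test each change with one well of fibrils plus ThT and one of ThT in buffer, reading that same plate downstairs for comparison. Asking the borrower what they moved may save you the search. If everything looks right but there is still no signal, restart the reader, run its lamp test and call for service if needed.

Meanwhile, keep your SOD1 plates and read them downstairs, because they may have aggregated normally. The endpoints are recoverable, but missed lag times will need a repeat, and raw intensities won't be comparable between readers. The copper wells may still be low, since metal binding can stabilize SOD1.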